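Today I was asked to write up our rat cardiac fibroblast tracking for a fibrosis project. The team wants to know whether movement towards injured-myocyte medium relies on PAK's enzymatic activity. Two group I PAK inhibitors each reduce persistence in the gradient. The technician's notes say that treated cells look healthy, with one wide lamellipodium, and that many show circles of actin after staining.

Those actin circles and wide lamellipodia suggest excess PI3K signalling. Inhibited PAK may be accumulating as a scaffold, a gain of function that both drugs, and even a kinase-dead mutant, would share.

I can't assume so, since published findings are inconsistent and some cancer lines show reduced phospho-AKT instead. I'll quantify phospho-AKT and cortactin rings here first. Then I'll cross PAK inhibition with 10 µM LY294002, with and without the gradient. Assuming LY294002 alone spares the response, recovery of gradient-induced persistence would stop me from writing that it needs PAK catalysis.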